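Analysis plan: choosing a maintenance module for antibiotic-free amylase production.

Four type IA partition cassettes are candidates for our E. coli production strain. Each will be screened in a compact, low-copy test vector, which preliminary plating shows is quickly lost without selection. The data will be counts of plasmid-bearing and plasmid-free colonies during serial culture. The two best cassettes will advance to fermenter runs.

Ranking will use only constructs that carry lacIq on the backbone and a symmetric, high-affinity lac operator at each end of the complete operon-parS insert. Replication functions, marker and reporter will lie outside the operators, and media will contain no lactose or IPTG.

A ranking of plain inserts could discard the best candidate, because ParB spreading from parS can silence vector genes. Bound LacI is intended to contain it. Operators without extra repressor do not qualify, as they can leave an effective cassette near background.

Retention will be calculated as plasmid-bearing colonies divided by all colonies on nonselective agar, using three independent cultures at generations 0, 20 and 40. Candidates will be ordered by their gain over the empty lacIq vector at generation 40.

Because the barrier has not been widely validated, every cassette and the empty vector will also be run without lacIq, with qPCR copy numbers for all constructs. A benefit confined to the lacIq version will be read as probable masking by spreading, and that cassette will keep both operators and lacIq if advanced.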